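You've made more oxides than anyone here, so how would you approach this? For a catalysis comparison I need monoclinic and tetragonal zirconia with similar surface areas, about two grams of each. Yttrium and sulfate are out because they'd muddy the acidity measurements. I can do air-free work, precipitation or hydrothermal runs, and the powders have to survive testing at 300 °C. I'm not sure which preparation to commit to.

I'd commit to the urea solvothermal route with zirconyl nitrate, using water for monoclinic and methanol for tetragonal. Both powders then come from the same reagents, without sodium, chloride or a stabilizer to confuse the acidity comparison.

For each, dissolve 20 mmol of zirconyl nitrate hydrate and 200 mmol of urea in about 50 mL of solvent, and heat at 160 °C for 20 hours in a 125 mL PTFE-lined autoclave. Use a suitably rated vessel with a rupture disc, since methanol alone reaches about 18 bar and urea adds gas. Cool fully and open in a hood. Wash thoroughly with the reaction solvent, dry at 110 °C and calcine in flowing dry air at 400 °C for four hours, ramping at 2 °C/min. You should get a little over two grams.

Expect areas of roughly 100 to 200 m²/g, with the tetragonal probably higher. To close the gap, calcine small portions of the higher-area powder at 425, 450 and 500 °C, then treat the rest at the best temperature. I'd accept a match within 20% and normalize rates and acid site counts to area, rather than sacrifice phase purity. Check by Raman as well as XRD, because broad reflections can hide a minority phase.

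The main risk is that undoped tetragonal zirconia converts to monoclinic as it coarsens or meets moisture. It should survive 300 °C in a dry feed, but if your reaction involves water, expose a small portion first and recheck its phase and area. Store it in a desiccator, and check it after pelletizing too, since pressing and hard grinding can trigger conversion.

If the methanol preparation gives mixed phases, fall back on ammonia precipitation, digesting at pH 9 to 10 and 95 °C for two days before calcining at 500 °C. Digest in PTFE, because silica leached from glass alters the acidity. I'd skip TOPO routes, which leave phosphate on the surface.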